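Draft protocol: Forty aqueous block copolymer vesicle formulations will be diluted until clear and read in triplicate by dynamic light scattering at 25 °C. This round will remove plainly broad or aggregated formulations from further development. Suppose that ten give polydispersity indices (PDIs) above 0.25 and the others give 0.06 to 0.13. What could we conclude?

Comments: Multiple scattering is the familiar concern, but dilution to clarity deals with it.

A single summary is being used to judge variety within a sample, and summaries that lean towards large members can miss real differences. That is probably why vesicles below 0.1 are sometimes broad, and why neighbouring values can fall in the wrong order. The mistake arises, however, when someone certifies a low scorer or chooses between close ones. This round only rejects high scorers, and PDI does follow such coarse trends. You could conclude that the ten are broad or aggregated, and either disqualifies them.

1. Run the screen as drafted.
2. Record each z-average and PDI.
3. Drop the ten formulations above 0.25.
4. Advance the other thirty, unranked, as having passed a screen that makes no claim of narrowness.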